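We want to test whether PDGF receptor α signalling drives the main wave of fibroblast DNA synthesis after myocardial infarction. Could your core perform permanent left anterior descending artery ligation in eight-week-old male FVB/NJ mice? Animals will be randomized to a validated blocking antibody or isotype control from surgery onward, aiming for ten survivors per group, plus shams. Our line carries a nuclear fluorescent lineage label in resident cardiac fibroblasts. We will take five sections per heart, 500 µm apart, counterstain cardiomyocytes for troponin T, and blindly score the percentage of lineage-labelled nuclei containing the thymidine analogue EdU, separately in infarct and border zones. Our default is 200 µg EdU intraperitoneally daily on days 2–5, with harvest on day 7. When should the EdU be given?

If PDGF receptor α drives the main wave, blockade should lower the fraction of lineage-labelled nuclei that take up EdU while that wave is under way. After permanent ligation in mice, resident fibroblast proliferation is expected to rise around day 2, peak around days 3–4 and subside towards the end of the week. Your injections span that period, and the antibody starts ahead of it.

Each injection labels for only a few hours at most, so daily dosing will miss some S phases. You will therefore get an index of synthesis, but both groups are sampled alike, and four pulses make it unlikely that a small shift in the peak would mimic a large reduction. A delay beyond day 5 would lower labelling, but that would itself mean the normal wave depends on the receptor. Adding later doses would let catch-up proliferation blur that result.

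Could the label fade before day 7? It halves with each division, but EdU detection tolerates several halvings, cells that keep cycling can be relabelled, and the final two days fall as division slows. Any loss should also be greater in the faster-dividing group, so it would not create the reduction you predict.

The likeliest other way to see fewer EdU-positive cells is for blockade to leave fewer fibroblasts, since this receptor also supports survival. Scoring a percentage of lineage-labelled nuclei cancels general cell loss. Preferential death of cells that had replicated could still contribute, as the measure describes surviving fibroblasts, but moving the injections earlier or later would sacrifice the peak without removing that limit.

Dividing leukocytes and endothelial cells could also mislead in such crowded tissue, but your nuclear lineage label assigns EdU to the right cells. Scoring infarct and border separately guards against differences in the mix of zones, and shams establish the baseline. Early deaths could select among animals, although the rupture risk largely overlaps the wave itself, so a different labelling window would not avoid it.

None of this favours another schedule. Give 200 µg EdU intraperitoneally daily on days 2–5 and harvest on day 7, as you proposed.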